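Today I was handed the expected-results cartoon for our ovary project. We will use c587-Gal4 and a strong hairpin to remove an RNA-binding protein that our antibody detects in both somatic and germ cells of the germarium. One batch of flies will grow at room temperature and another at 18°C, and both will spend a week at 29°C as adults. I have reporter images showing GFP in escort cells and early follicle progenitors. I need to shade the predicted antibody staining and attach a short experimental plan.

Tracing the green cells would be quick, but it would leave the cap cells fully shaded, and I should expect them to lose protein. Gal4 can probably make an effective dose of hairpin at levels that give no visible GFP. Also, c587 is active in most larval somatic precursors, and I cannot assume that adults replace what was lost earlier.

First comes the drawing. I will show escort cells as strongly depleted and early follicle cells as depleted. Cap cells will be faint to blank for room-temperature rearing, and still reduced for 18°C rearing. Germ cells keep their shading. The terminal filament keeps its shading too, labeled "presumed, unverified." I will give no percentages, since the evidence is qualitative and comes from few proteins. If ours is very stable, cap cells might retain it.

Second, we need antibody staining under both exact schedules, with GFP-negative neighbors scored as well. PZ1444 will mark cap and escort cells independently of Gal4, and I can recognize the cap cells as the compact cluster at the base of the terminal filament.

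Third, I will calculate the fraction remaining as (knockdown signal − background) / (control signal − background), always within one cell type. Cap cells might naturally stain less than escort cells, so comparing those two would mislead me. Germ cells will be my internal reference.

Fourth, I want an independent hairpin and a set of ovaries stained before the shift. Healthy anatomy at 18°C does not establish normal protein levels. Gal80ts could limit developmental knockdown, though it would not stop weak activity in warmed adults. Without it, I should not claim that depletion proves adult driver activity.

Finally, the legend must attribute any phenotype to all depleted cells. Stem cell loss could come from cap cells, escort cells or both. Choosing among them will take another driver or cell-specific rescue, with its own staining check.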